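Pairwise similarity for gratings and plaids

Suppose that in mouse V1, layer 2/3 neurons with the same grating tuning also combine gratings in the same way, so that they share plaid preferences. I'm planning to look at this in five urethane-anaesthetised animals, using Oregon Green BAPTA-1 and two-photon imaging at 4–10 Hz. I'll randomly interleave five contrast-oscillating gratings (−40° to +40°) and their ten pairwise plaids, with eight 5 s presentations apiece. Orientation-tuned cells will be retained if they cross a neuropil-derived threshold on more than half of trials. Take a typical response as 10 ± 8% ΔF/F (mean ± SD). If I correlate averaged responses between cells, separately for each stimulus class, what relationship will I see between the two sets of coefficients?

OGB-1 reports spiking as a noisy fluorescence change, and each correlation coefficient compares the shapes of two cells' averaged response profiles. If plaid responses follow from grating tuning by a shared rule, cells with similar five-point grating profiles must have similar ten-point plaid profiles.

Could trial variability hide that? Taking 8% as the trial-to-trial SD, eight repeats give a standard error of about 2.8% ΔF/F. A tuned cell ranging from near zero to 10% or more varies across gratings by several times that, so its profile is recoverable, and your selection removes the least reliable cells. Noise will shrink and scatter the coefficients, especially with only five gratings, but pooling hundreds of pairs or more will reveal the trend.

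You should therefore see a clear positive relationship, with pairs that are similar for gratings also tending to be similar for plaids. Expect a broad, upward-sloping cloud, with a correlation of very roughly 0.5 depending on tuning depth. Comparing odd with even trials will show how much of the scatter is measurement noise.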